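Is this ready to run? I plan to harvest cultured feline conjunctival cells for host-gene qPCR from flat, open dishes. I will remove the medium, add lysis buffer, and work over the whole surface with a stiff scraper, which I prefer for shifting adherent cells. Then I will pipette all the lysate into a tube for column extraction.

Best answer: Picking a tool for its stiffness can backfire when that tool must also enter a tight space, carry the sample out and release it. In a healthy cat's eye, a cervical brush returns about a fifth as much DNA as a soft flocked swab, probably because it does those other jobs less well.

Your scraper has none of those jobs. The surface is fully accessible, the cells lyse in the dish, and the pipette moves the DNA, so nothing depends on cells clinging to a collector and later coming off.

Go ahead. Cover the dish with the kit's stated buffer volume, scrape, tilt, collect the pooled lysate and extract as normal.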